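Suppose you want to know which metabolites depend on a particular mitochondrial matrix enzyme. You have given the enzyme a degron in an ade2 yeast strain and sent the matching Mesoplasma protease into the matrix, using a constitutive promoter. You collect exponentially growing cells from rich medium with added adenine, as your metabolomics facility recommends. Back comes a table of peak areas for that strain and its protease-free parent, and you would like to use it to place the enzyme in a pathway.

Collect new samples after a shift to low adenine, and verify that the enzyme has gone before you interpret any peaks. Why? In ade2 yeast, this protease produces detectable loss only when adenine becomes scarce and growth slows. A constitutive promoter does not get you around that. Your table probably compares two strains that both contain the enzyme, so an unchanged metabolite rules nothing out.

Grow the cells in synthetic medium with 50 milligrams of adenine per litre to an OD600 of 1.2 to 1.5, and save some. Wash the rest and resuspend them at about OD 3, with one percent glucose and zero to two milligrams of adenine per litre. Plan to harvest around four hours later. That timing comes largely from fluorescent reporters, so blot your own enzyme hourly.

Now, adenine starvation changes metabolism too. You must put the protease-free parent and a strain with protease but no degron through the same shift. Only the differences from those controls can help you assign a pathway.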